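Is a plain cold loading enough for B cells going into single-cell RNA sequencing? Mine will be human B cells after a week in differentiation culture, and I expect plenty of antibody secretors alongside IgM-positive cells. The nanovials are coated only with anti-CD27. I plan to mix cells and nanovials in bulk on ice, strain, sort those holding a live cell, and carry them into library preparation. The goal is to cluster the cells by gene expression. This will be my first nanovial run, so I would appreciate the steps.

Yes, plain cold loading suits what you describe.

You may see B cell protocols that add soluble anti-IgG to the cells first. Those are for nanovials coated to capture secreted IgG. In that assay, cultured human B cells share one liquid during loading, and nanovials holding IgM-positive cells end up with false IgG signal despite the ice. The soluble antibody cuts down that signal and is washed out before the cells are warmed to secrete.

Your nanovials have only anti-CD27 on them and serve as carriers. No IgG is being captured or measured, and your data come from each cell's RNA. A blocker would have nothing to protect, however much antibody the culture makes.

Here is the procedure:

1. Count the cells and check their viability. Have the nanovials, medium and wash buffer chilled.
2. Resuspend 244,000 cells in 50 µL.
3. Combine them on ice with about 1.4 nanovials for every cell, or around 340,000 in total.
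4. Add 1 mL of biotin-free medium, and let the mixture stand on ice for an hour without disturbing it so the cells can attach.
5. Transfer it to a strainer that retains the nanovials, and rinse twice with 1 mL of wash buffer to clear unattached cells.
6. Recover the nanovials into cold buffer. Skip the 37 °C incubation used in secretion assays, since you have no secretion to collect.
7. Stain for viability and sort the nanovials that contain a single live cell.
8. Take them promptly into your sequencing workflow, following its normal instructions for nanovial samples.

When you describe the clusters, remember that the coating selects for CD27-positive cells, so they represent that part of the culture. Go ahead with the protocol you have, and leave the soluble anti-IgG off your order.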